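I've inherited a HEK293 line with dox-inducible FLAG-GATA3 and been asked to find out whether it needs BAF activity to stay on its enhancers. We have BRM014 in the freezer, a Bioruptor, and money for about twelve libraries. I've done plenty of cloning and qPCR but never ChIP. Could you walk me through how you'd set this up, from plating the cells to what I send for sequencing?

I'd induce GATA3 first, then inhibit BAF for one hour, which tests retention before secondary effects build up.

1. Titrate dox (10 to 1,000 ng/ml) and choose the lowest dose giving clear expression. Blot nuclear FLAG with and without BRM014 in every replicate, since altered transgene expression can mimic or mask a binding change, even with a spike-in. A shift is unlikely in one hour, but if you see one, adjust dox in the BRM014 arm until the protein matches.
2. Plate for 10 to 20 million cells per ChIP. Induce for 24 hours, then add 1 µM BRM014 or DMSO, keeping dox present.
3. Fix in 1% formaldehyde for 10 minutes and quench with 125 mM glycine.
4. Shear to 200 to 500 bp, testing 10, 20 and 30 cycles (high, 30 seconds on/off) on spare cells. Check decrosslinked DNA on a gel.
5. Add equal Drosophila spike-in chromatin to each sample and save 2% input. Incubate overnight with 5 µg FLAG M2 plus the spike-in antibody, then capture on protein G beads.
6. Wash, decrosslink overnight at 65°C, treat with RNase and proteinase K, and purify.
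7. Pilot by qPCR at several candidate GATA3 enhancers and two negative regions, aiming for tenfold enrichment. If it's weak, add 2 mM DSG for 30 minutes before formaldehyde.

Send three DMSO ChIPs, three BRM014 ChIPs, one no-dox ChIP and one pooled input (1 to 10 ng each, 30 million read pairs). Spend the remaining four libraries on duplicate ATAC-seq per treatment, so you know the drug worked even if GATA3 stays put.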